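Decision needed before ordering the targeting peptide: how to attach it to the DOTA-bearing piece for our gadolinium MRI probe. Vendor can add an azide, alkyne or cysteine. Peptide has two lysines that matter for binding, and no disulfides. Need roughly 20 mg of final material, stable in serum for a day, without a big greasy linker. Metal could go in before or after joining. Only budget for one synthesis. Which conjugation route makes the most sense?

Order the azide peptide and use copper click chemistry to join it to an alkyne DOTA already loaded with gadolinium. The triazole is small and serum stable, and the reaction leaves your lysines alone. Put the azide on a short spacer at the terminus farthest from the binding residues. If your DOTA piece already carries an azide, order the alkyne instead.

Load the metal first, because empty DOTA captures copper. Use a slight excess of gadolinium chloride at pH 5.5 to 6.5 and 60 °C overnight, then purify and check for free metal with xylenol orange.

For the click, start with 2 mM peptide, 1.2 to 1.5 equivalents of chelate, 1 mM copper sulfate premixed with 5 mM THPTA, and 10 mM fresh ascorbate in degassed HEPES at pH 7. Follow it by LC-MS for one to two hours, add EDTA and purify by HPLC, preferably with ammonium acetate to avoid prolonged acid exposure. Order about 50 mg of peptide and pilot with 1 mg.

Cysteine with a maleimide is the better choice if the peptide is rich in copper-binding histidines, though you should hydrolyze the succinimide ring afterward to prevent exchange with serum thiols. If copper proves troublesome later, your azide peptide can still react with a BCN chelate, which is less greasy than DBCO.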